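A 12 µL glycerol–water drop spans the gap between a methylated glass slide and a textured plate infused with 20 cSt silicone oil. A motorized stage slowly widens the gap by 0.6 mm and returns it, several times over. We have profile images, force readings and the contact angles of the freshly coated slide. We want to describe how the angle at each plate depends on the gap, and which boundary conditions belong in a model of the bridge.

Begin with where the oil goes. It can spread over the bridge and collect at the slide. The texture holds a continuous film, but oil may only partly wet the methylated glass, leaving a small ridge there.

That ridge has an outer oil–gas surface and an inner oil–drop surface, with tensions γog and γod. They meet the plate at angles θog and θod, measured through the oil. Seen from afar, they merge into one cloaked surface of tension γ and apparent angle θ. Balancing horizontal components gives

γ cos θ = γog cos θog − γod cos θod.

On a continuous film, both oil angles are zero, so θ is fixed and the contact line slides. On the slide, the ridge can stick while its angles change, so θ can vary widely. Because the infused end slides so readily, the glass end hardly needs to move. Expect a sloping angle–gap loop without plateaus, falling on stretching and spanning roughly twice the dry range. Neither the dry limits nor a slippery boundary reproduces this.

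The procedure follows from that balance.

1. Cycle a sessile drop's volume on the glass before and after oil reaches it. Widening of the angle range indicates pinning.
2. Track radius and angle at both ends, and confirm transfer with dyed oil.
3. Measure γ by pendant drop with the cloak present, obtain γog and γod, and estimate θog from oil on the glass.
4. Model small ridges at both plates. At each gap, calculate cos θod = (γog cos θog − γ cos θ)/γod for the glass.
5. Add the tension and pressure forces to get F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), with contact radius R and signed curvature radii at that plate. Compare this with the sensor.

The ridge is inferred rather than seen, and the model takes measured angles as inputs. Repeat the checks for other coatings or faster motion.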